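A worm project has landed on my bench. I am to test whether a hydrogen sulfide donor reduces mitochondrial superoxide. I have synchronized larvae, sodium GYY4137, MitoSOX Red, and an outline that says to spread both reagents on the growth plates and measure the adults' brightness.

Dark worms would prove little, because 100 µM GYY4137 can quench 10 µM MitoSOX right on the agar. I'll grow them without dye, wash three times in M9, and stain briefly on donor-free plates.

Evidence for the quenching is limited and this workaround is unvalidated, so I'll pilot it. First I'll compare wormless plates carrying donor or vehicle, each with and without dye, then repeat in buffer with a superoxide source. After subtracting the matching blanks, I'll divide the donor signal by the vehicle signal. A ratio reliably under one rules out sharing plates.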